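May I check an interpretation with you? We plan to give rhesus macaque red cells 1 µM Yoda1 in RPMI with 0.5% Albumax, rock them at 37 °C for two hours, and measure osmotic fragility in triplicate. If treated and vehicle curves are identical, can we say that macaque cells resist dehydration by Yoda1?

You would be judging an unfamiliar case at one deadline, when sluggishness and incapacity can give identical readings. Toxoplasma parasites with faulty mitochondrial DNA repair can survive the drug atovaquone yet be scored as dead this way, because they need nearly two weeks to clear patches in host cells that normally appear within one.

Your fragility shift might likewise come after you stop, leaving you with spurious resistance. Human cells need about 6 hours to dehydrate detectably at this dose in your medium, with overlapping curves through roughly 3. In saline with 2 mM calcium they need only 30 minutes, probably thanks to the extra calcium.

For macaques, that delay is only a suspicion. Check it by adding 6- and 24-hour samples with matched vehicle, plus a 30-minute saline treatment that includes human cells as a positive control.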